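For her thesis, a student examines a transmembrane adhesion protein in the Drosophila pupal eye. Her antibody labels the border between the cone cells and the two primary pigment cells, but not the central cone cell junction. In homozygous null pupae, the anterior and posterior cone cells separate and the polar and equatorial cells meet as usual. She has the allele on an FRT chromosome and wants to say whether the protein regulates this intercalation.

Question 1. What can she conclude so far?

She can say that intercalation finishes when all cells lack the protein, while a role involving differences between neighbors remains untested. Equal loss may keep rival junctions in balance, so dissecting more homozygotes would not settle the matter.

Question 2. What should she do next?

She should induce small, marked clones with FLP and genotype all four cone cells and both primaries in each ommatidium. She should tabulate anterior/posterior, polar/equatorial, and primary cell losses separately, splitting single from double losses, because a combined total could bury a strong defect. After wild-type intercalation ends, she adds up retained junctions, four-way stalls, and abnormal arrangements, then divides by the ommatidia scored in that class. Her references are fully wild-type ommatidia in those eyes and fully mutant ones.

Question 3. What would failures around wild-type cone cells with two mutant primaries mean?

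They would suggest that an imbalance at the outer border disrupts exchange, consistent with her staining. Mosaics of a binding partner could test that interpretation. Neither result would prove that an imbalance drives normal intercalation.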